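What does a dark cell prove? In mouse hearts a few days after infarction, a fluorescent reporter for the activation protein αSMA misses most fibroblasts that contain it, probably because fluorescence trails the protein. The glowing cells are mostly genuine, but a truthful label can still be a very incomplete one.

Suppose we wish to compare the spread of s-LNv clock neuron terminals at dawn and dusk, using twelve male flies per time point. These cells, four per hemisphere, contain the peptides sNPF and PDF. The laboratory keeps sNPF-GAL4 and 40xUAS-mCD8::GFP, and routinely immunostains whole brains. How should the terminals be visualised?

Measuring a whole bundle requires seeing all its members, because each one omitted takes its contribution away. If sNPF-GAL4 behaves like the heart reporter, peptide-containing axons will stay dark and the spread will be understated.

It does miss them, though probably through incomplete gene regulation, so waiting is no known cure. For the one line with counts, expect under 0.5 labelled s-LNvs per male hemisphere and about zero in females, even after GFP staining. The two sNPF-containing dorsolateral clock cells fare no better. Drive the reporter with PDF-GAL4 instead, co-stain for PDF, and confirm that all four cell bodies are green before measuring their terminals.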